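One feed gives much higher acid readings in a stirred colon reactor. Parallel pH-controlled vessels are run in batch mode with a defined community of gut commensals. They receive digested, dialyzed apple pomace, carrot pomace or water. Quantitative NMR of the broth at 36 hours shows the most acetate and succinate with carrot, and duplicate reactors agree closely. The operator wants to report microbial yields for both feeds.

Measure each reactor's broth as it stood just after inoculation before assigning any yield. NMR counts acid from the feed together with acid made by the community, and dialysis does not guarantee an acid-free feed. The carrot vessels could have been losing succinate throughout the run and still finish highest. Duplicates would agree because they received the same material.

If initial samples exist, quantify them with the same internal standard and acquisition settings. Subtract each reactor's initial concentration from its 36-hour value, then deduct the change in the water reactor. The result is the feed's effect on production minus consumption.

If none exist, assay retained digest. Multiply its concentration by its fraction of the working volume and add the contributions of medium and inoculum. Do this separately for apple and carrot, and label the baselines as estimates. A newly prepared digest is a less reliable substitute.

If no estimate is possible, report final concentrations only, explain that carryover and production cannot be separated, and leave the feeds unranked for yield.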